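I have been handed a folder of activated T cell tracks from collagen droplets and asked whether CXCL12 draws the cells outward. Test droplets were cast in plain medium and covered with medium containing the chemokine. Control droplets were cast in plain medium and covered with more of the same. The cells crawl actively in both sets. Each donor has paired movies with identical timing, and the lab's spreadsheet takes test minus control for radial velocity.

Could this subtraction be throwing away signal? That worry applies when a control has attractant added to both gel and medium, because binding to collagen might leave less free inside and draw cells outward. These controls never received CXCL12, so there is none to bind and no hidden CXCL12 gradient.

I will keep the spreadsheet's calculation. I need the mean change in distance from the droplet center per unit time, over one shared window. After confirming that control values sit near zero, I will subtract within donors and put a confidence interval on the average.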